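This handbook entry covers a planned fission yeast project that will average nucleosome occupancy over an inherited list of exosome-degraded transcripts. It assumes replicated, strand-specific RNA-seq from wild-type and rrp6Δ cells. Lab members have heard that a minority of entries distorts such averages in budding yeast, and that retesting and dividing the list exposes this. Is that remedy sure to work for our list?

Not necessarily, though it is worth doing. In the S288c array catalogue, the fifth of entries that rrp6Δ RNA-seq fails to recover supplies most of the 3′ dip, probably through misclassification. Your list may behave differently.

1. Call regions elevated roughly twofold or more in the mutant, since stabilisation defines the class.
2. Confirm entries overlapping a call by at least 25% of either length, which tolerates inexact boundaries.
3. Plot both groups separately, because pooling hides which carries a feature.
4. Describe the class from confirmed entries, and distrust features concentrated in the remainder.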